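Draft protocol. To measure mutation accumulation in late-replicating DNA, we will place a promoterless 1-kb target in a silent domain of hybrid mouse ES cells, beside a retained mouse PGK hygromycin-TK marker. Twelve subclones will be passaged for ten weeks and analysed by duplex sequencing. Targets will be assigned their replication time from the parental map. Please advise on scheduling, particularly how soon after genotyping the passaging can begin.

Comments. The schedule relies on a map made before editing, although the edit brings an expressed gene into a silent region. An active probe can change the environment it was meant to sample, leaving the old description out of date. This marker may do so, because mouse PGK can advance a late domain, probably through the elongation it drives. You could spend ten weeks collecting mutations labelled as late-replicating from DNA that now replicates earlier.

Human PGK is the better default, as it seldom disturbs timing when its transcript is short. The two have been compared directly at only one locus, so allow time to validate yours.

1. Rebuild the marker with human PGK and verify the species by sequence.
2. Keep the transcript around 2 kb, with a polyA signal, and direct it away from long genes.
3. Make target and cassette-only lines, editing the same allele in each.
4. Run replicated multi-fraction Repli-seq, comparing the difference between homologs with that in parental cells, and check nascent RNA for readthrough.
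5. Begin passaging once the edited allele shows no advance beyond replicate variation. Otherwise, excise the marker and measure again first.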